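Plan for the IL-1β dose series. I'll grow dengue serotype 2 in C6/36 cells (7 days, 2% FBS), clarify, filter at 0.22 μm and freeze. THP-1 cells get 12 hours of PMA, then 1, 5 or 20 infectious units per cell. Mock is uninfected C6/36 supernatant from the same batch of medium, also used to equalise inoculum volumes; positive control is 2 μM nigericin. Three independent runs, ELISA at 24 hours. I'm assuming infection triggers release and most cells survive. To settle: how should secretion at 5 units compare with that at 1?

The signal begins as pro-IL-1β, which PMA induces in THP-1 cells and viral stimulation can increase further. Caspase-1 must then cleave it, and the mature cytokine must leave the cell. Uncleaved precursor mostly stays behind, while nigericin checks that a releasable pool exists. Dengue particles, about 50 nm across, pass the filter, and any freezing loss is accounted for by titrating a thawed aliquot. Balancing volumes with mock supernatant keeps insect cell products and serum approximately constant.

One concern is that the response could already be saturated at 1 unit per cell. Ideal Poisson delivery reaches about 63% of cells at 1 and 99% at 5, leaving room for a rise even then. THP-1 cells are usually less permissive than the cells used for titration, so the real fractions are probably lower and the headroom greater.

At the final step, lysed cells could spill precursor that the ELISA partly detects, or early death could curtail production. Either would require substantial killing to overturn the comparison, which is unlikely with most cells surviving and is more of a concern at 20 units. Released cytokine is sufficiently stable to accumulate over 24 hours, and modest uptake or adsorption should not reverse the order.

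Secretion should therefore be higher at 5 units per cell than at 1, with both above the PMA-treated mock, although the lowest dose may exceed it only slightly. The increase will probably be less than fivefold, and its exact size must come from the measurement.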